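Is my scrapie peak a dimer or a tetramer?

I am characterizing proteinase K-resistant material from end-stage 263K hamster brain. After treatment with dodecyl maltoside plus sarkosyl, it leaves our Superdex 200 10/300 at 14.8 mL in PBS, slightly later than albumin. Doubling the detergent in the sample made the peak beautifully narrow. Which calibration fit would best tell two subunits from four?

No fit can settle that, and it may well be neither. Your peak sits where detergent micelles elute. The likely explanation is that big particles bind the resin and get picked up as the micelles pass. Extra detergent can sharpen that peak, and light scattering may simply weigh the micelles.

Use an ultracentrifuge. Layer your starting sample and peak onto separate iodixanol velocity gradients, with monomer and size markers in parallel. Match each sample's density to the gradient top so nothing piles up and reaggregates, and include a gradient with detergent. Real dimers or tetramers will stay high. Also try the column with both detergents in the PBS. Elution around 9–13 mL suggests adsorption and need not mean reassembly.

End-stage resistant particles are mostly hundreds of kilodaltons to several megadaltons, depending on the lab. Small oligomers are more plausible in early infection or fresh PMCA products. Not every group sees the same behavior, so check yours and report the sedimentation bound if it contradicts the column. Meanwhile, write "size undetermined, probably large multimers".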